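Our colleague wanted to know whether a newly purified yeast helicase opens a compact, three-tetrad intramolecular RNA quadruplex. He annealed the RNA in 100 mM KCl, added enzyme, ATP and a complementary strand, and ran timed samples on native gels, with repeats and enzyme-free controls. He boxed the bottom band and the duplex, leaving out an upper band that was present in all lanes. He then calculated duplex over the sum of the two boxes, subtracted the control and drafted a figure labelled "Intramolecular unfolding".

The analysis does not yet support that label. An upper band present without enzyme may be an intermolecular quadruplex. If the helicase takes it apart, the released strands become duplex, and his ratio rises even if the bottom band loses nothing. Leaving the upper band out of the denominator inflates the figure further. Control subtraction cannot help, because this product really is enzyme dependent.

He should verify the bands with folded RNA alone, a duplex standard and RNA annealed in lithium, where the upper band should fade. The existing scans can then be measured again. For each lane, he should sum the bottom (M), duplex (D) and upper (H) bands, plus any other RNA, and plot each as a fraction of that total.

The figure should show 1 − m(t)/m(0), where m is the bottom band's fraction. His claim holds if m falls reproducibly and further than in the controls. If it stays level, he should report no detectable intramolecular unfolding and check activity on a two-tetrad substrate. Too few helicases have been examined to predict which outcome he will get.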